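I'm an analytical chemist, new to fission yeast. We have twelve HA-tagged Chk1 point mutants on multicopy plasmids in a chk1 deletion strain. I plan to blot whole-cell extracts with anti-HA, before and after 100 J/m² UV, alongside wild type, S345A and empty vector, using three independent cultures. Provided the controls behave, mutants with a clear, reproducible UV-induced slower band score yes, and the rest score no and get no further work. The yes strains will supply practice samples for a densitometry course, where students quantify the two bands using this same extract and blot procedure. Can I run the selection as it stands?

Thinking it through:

What does the slower band tell me? In fission yeast, DNA damage leads to Chk1 phosphorylation that depends on serine 345. This slows the protein on a gel. HA-tagged Chk1 and 100 J/m² UV are a reasonable way to see it.

Could the multicopy plasmids spoil that? Excess Chk1 might leave only a small fraction shifted, and a heavy lower band could crowd the upper one. But the wild type control should expose any general problem of that kind. Copy number also varies between cultures. Three independent cultures will show whether a strain's shift survives that variation.

Might I mistake something else for the shift? Empty vector reveals unrelated bands that bind the antibody. The untreated lanes reveal mutants that always run slowly. S345A checks that the induced band depends on the expected site. You only score when the controls behave, so I see little room for a false yes.

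What about a mutant whose shift misrepresents its function? That can happen. A protein could be phosphorylated and still fail to arrest the cell cycle. Another could work while showing little shift. Does either case matter here? I don't think so. You are choosing samples with two measurable bands and making no claim about checkpoint function. A mutant with a faint or unresolved shift would make poor practice material, so dropping it costs you nothing you need.

Will the yes strains behave in the course? I expect so. The students will use the same extraction and blot procedure. Your selection therefore tests the very property they depend on, under the conditions they will meet. Even if few mutants pass, wild type supplies a usable pair of bands.

I am confident that the design fits its purpose. Yes, run the selection as it stands.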